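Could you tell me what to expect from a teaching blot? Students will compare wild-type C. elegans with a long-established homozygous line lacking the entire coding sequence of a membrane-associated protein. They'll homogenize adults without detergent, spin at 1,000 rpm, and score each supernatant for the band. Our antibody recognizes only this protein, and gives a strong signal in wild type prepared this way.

The usual worry is a truncated product, but no coding sequence remains to make one.

Your protocol does discard material that can carry the target, and unequal losses can distort a comparison. Filtering wound fluid in urea alone similarly makes peptides seem scarce, probably because they stay bound to what the filter retains. In worms, your gentle spin can pellet such different shares between genotypes that relocation resembles a twofold drop.

To mislead your students, though, it would have to erase the wild-type band or hide protein present in the mutant. Some wild-type protein may well sediment, but you know that plenty remains, and the deletion line has none to hide.

Expect a band in wild type and none in the mutant. Spin and load the supernatants as planned, with your usual loading control, and have the class score each lane as present or absent.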